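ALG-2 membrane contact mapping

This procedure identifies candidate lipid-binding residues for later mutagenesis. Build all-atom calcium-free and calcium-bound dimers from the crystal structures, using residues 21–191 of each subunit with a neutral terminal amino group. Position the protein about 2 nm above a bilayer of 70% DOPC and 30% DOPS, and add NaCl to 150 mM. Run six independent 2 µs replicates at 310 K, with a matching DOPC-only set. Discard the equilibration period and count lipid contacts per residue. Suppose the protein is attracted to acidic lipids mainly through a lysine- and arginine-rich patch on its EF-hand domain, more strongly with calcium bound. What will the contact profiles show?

Let's start with what we added or removed. Cutting at residue 21 creates an artificial terminus, which, if charged, could grab phosphatidylserine and pose as a binding site. We have made it neutral, so that attraction is gone. We cannot assess the missing tail, but the proposed patch lies in the domain we kept.

Next come the ions. Sodium screens the bilayer and can associate with DOPS or empty EF hands, narrowing the difference between calcium states. At 150 mM, the screening length is roughly 0.8 nm, so we expect weaker long-range steering but intact contact salt bridges. Calcium can stick too strongly to lipids in simulations, but ours starts coordinated in the protein. It would have to escape or bridge lipids persistently to dominate the map, which is unlikely to outweigh the stipulated basic patch.

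Then we have the starting gap and the bilayer itself. Could the first landing trap an arbitrary face? A 2 nm gap allows reorientation, tumbling takes roughly tens of nanoseconds, and we have six 2 µs runs. Both lipids are fluid at 310 K, and DOPC alone reveals nonspecific brushing against headgroups.

So we expect contact peaks at the patch's lysines and arginines, with smaller shoulders at neighbouring residues, on the DOPS-containing bilayer. Calcium-bound dimers should show more frequent, longer contacts, calcium-free dimers a weaker version, and DOPC alone sparse, transient contacts. Individual runs may favour one subunit. The recurring DOPS-dependent peaks are our mutagenesis candidates.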